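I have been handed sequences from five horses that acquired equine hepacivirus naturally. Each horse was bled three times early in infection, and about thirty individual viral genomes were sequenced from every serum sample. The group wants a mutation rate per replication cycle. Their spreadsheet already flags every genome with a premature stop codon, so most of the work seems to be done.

I need to count mutation events, because stop-bearing genomes can propagate, probably by borrowing proteins from intact neighbours. Adding up flagged rows could count descendants and inflate the rate.

First I will screen for host editing. Hotspots can produce identical stops independently, so they get a separate analysis, with repeats merged only given evidence of common descent.

Elsewhere, chance recurrence among ninety genomes is negligible. I will pool each horse's bleeds and count each combination of position and substitution once. Matches in different horses, or clearly different founder lineages, remain separate events.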